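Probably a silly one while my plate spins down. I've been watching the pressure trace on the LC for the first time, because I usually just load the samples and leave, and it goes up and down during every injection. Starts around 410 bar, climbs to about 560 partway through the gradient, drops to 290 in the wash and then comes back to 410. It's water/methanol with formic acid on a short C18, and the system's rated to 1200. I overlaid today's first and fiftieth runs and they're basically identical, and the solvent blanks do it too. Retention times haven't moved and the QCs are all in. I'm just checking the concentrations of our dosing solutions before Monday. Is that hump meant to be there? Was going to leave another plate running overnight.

Yes, that hump is meant to be there, and you're fine to run the overnight plate. Water and methanol mixed together are more viscous than either alone, peaking at around 40 to 50% methanol. The pressure climbs as the gradient passes through that range, falls in the much thinner methanol wash, and returns to 410 bar as the column re-equilibrates.

Your 560 bar peak is less than half the system's rating, and matching traces fifty runs apart, with steady retention times and passing QCs, are just what a healthy system looks like.

Before you go, check that there's enough mobile phase and needle wash for the whole plate, and room in the waste bottle. It's also worth saving today's overlay, since it makes a handy reference for normal if a run ever does look odd.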